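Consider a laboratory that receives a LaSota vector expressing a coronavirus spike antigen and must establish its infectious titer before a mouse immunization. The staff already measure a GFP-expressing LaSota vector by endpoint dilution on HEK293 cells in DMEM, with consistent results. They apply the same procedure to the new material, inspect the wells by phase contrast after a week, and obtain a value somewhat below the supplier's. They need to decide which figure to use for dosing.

An endpoint assay scored by eye counts only the infection that can be seen, and visibility varies with construct and medium. On HEK293, a vaccine vector may produce only isolated rounded cells although its GFP counterpart is easily scored. With tenfold dilutions and eight replicates, every overlooked well lowers the estimate by about a quarter. DF-1 cells may show no change at all.

The stock should be retitrated on adherent Vero cells, seeded at 15,000 per well in glutamine-supplemented, serum-free VP-SFM. A day later, the medium is replaced with 100 µL of diluted virus containing 1 µg/mL TPCK-trypsin. After four and seven days at 37°C, wells count as positive if they show aggregates or monolayer disruption absent from trypsin-treated mocks.

Then log10(TCID50/mL) = x + d(S − 0.5) − log10(V), where x is the log10 reciprocal of the last fully positive dilution, d the log10 dilution factor, S the summed positive fractions from that dilution onward, inclusive, and V the inoculum in mL.

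This preference rests on limited evidence, so both systems should be run in triplicate with the vaccine before doses are set.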